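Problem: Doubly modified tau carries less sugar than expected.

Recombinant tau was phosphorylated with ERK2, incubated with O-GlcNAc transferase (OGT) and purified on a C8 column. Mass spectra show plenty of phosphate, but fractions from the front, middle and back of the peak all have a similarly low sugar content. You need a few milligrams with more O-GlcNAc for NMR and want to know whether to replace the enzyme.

Blaming the enzyme would miss the cause. Even good OGT modifies tau incompletely, so high occupancy depends on enrichment. C8 enriches glycosylated tau while it is unphosphorylated, but not detectably afterward, probably because mixed phosphoforms mask the sugar's small retention shift.

Restart with unmodified tau and add the phosphate last.

1. Incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at pH 7.6 and 31°C.
2. Heat at 75°C for 15 minutes, centrifuge, and collect narrow C8 fractions from the supernatant.
3. Divide each fraction's mass gain by 203 Da to obtain its mean sugar count. Check that the count varies across the peak, and pool the richest fractions.
4. Dry and desalt the rest, then glycosylate and fractionate it again.
5. Desalt the combined rich pools and phosphorylate with ERK2.

Expect about a third of the protein, averaging two sugars per molecule. You forgo a roughly 1.4-fold boost from prior phosphorylation, but ERK2 adds about as many phosphates as usual. The net gain is poorly quantified, so compare with your old batch.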